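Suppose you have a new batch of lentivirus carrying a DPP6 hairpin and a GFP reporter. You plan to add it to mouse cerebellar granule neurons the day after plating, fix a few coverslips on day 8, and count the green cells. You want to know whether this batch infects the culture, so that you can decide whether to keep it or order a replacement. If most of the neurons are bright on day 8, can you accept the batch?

Yes, you can. Some of you will have hesitated at day 8, so let us recall when that age causes trouble. If you knock down DPP6 in these neurons and measure resting conductance at 8–10 days in vitro, you get a much smaller effect than you would at about two weeks. The young cells' electrical properties are still changing, and controls of the same age cannot tell you how large the effect will become. Someone who wanted that number would record at 14–18 days.

Now look at what we are measuring. We are counting fluorescent cells to learn whether a virus got in. No conductance or firing threshold enters the answer. A neuron that expresses the reporter on day 8 has been transduced, and another week in the incubator would add nothing to that conclusion.

So do the count in the ordinary way. First, fix the infected coverslips on day 8, together with an uninfected coverslip from the same preparation. Second, stain the nuclei and add a neuronal marker, so that glia stay out of the tally. Third, image everything with the same exposure, and use the uninfected cells to set the threshold for green fluorescence. Fourth, choose several fields per coverslip in the nuclear channel, so that bright patches do not attract your eye. Fifth, divide the number of GFP-positive neurons by the total number of neurons. Finally, check that the infected cultures look as healthy and as dense as the uninfected one, and write down the virus dose alongside the percentage.

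What you have measured is delivery. How much protein the cells lose, and what that does to them electrically, are questions for other experiments with their own schedules. For today's question, if most neurons are green on day 8, accept the batch and put it to use.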